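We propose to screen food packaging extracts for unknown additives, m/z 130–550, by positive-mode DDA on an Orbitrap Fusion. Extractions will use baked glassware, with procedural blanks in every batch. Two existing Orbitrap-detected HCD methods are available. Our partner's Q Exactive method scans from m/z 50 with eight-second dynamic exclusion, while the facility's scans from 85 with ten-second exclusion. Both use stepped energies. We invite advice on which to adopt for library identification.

Laboratory plasticiser contamination is the standard objection to such work, and the glassware and blanks answer it. The choice turns instead on how far each fragment scan must stretch above its lower boundary. A broader setting appears to offer more information, but if efficient detection covers only a limited ratio of masses, lowering the bottom also pulls down the top.

The partner's method would gain the interval from 50 to 85, possibly at the expense of that from about 250 to 425. Small additives would match well, while larger plasticisers and light stabilisers could lose the fragments that distinguish related structures. The survey would then understate the heavier additives.

With metabolites on a Fusion, HCD fragments above roughly five times the first mass can be detected poorly, even though 50 serves well on a Q Exactive. The cause is probably ion transmission, so I would suspect the same for additives. The ratio rests on few compounds, however, and laboratories disagree about the effect.

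I recommend provisionally adopting the facility's method and writing in a check. Measure low-, middle- and high-mass additive standards at first masses of 50, 70, 85 and 100, under the same energy and filling settings, and compare absolute heavy-fragment signals. If 50 costs nothing, either method will do. Otherwise stay near 85, and cover the small fragments with a second injection from 50 for precursors below 250.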